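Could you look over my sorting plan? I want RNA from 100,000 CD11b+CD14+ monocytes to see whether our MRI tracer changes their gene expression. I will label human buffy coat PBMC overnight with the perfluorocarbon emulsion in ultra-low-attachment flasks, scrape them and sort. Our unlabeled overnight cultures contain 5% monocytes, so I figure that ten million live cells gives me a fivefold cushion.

Budget at least 40 million live cells, plus extra for staining and sorting losses. Overnight perfluorocarbon labeling can leave only 5–12% of the unlabeled monocyte frequency, despite your flasks, scraping and good viability. The cautious calculation is therefore 100,000 / (0.05 baseline × 0.05 retained). Ten million might supply just 25,000.

This estimate has limited support, so first compare absolute monocyte yields in labeled and unlabeled cultures from several donors. If recovery falls, expression differences could reflect which monocytes you collected as well as what the tracer did to them.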